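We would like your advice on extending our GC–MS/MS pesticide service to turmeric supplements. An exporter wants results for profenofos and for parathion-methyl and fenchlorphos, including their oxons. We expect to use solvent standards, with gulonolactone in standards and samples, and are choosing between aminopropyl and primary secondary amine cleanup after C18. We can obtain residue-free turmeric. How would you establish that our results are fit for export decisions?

Your priority is to learn whether turmeric extract gives the same response as your standards. People generally expect oxons to read high in matrix and rely on the protectant to close the gap. Yet in Daikenchuto, a preparation of ginseng, ginger and Japanese pepper, paraoxon-methyl and fenchlorphos oxon register near half their actual amounts with C18 and aminopropyl cleanup and 0.1% gulonolactone. Profenofos runs about 30% low there too. The oxon peaks still pass identity and precision checks. Turmeric may or may not do this, so proceed as follows.

Choose a cleanup and test that exact procedure. Don't count on primary secondary amine to avoid trouble, since in Daikenchuto it gives similarly poor oxon recovery even with no protectant.

Prepare finished extract from your clean turmeric. Add each analyte at its residue limit to this extract and to solvent, with gulonolactone in both, and reserve some unspiked extract. Leave the vials for your typical queue time, then run extract and solvent alternately in triplicate. Deduct the unspiked signal and calculate extract response as a percentage of solvent response.

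If an analyte gives 70–120% with relative standard deviation not exceeding 20%, spike turmeric before extraction and measure it against fresh standards. Keep solvent calibration if that meets the same targets. If the extract gives less than 70%, stop using solvent calibration for that compound. Look into any other outcome before continuing.

For compounds that fall short, try calibrants in blank turmeric extract, or standard addition, keeping standing times alike. Their success against this loss has yet to be demonstrated, so verify your choice with separately prepared pre-extraction spikes, using the same targets at all reporting levels. Watch for poor matrix-matched linearity around one tenth of the limit. You can also test omitting the protectant, provided you revalidate the entire panel.

Send the exporter a parent-plus-oxon total only when both components come from calibrations that have passed.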